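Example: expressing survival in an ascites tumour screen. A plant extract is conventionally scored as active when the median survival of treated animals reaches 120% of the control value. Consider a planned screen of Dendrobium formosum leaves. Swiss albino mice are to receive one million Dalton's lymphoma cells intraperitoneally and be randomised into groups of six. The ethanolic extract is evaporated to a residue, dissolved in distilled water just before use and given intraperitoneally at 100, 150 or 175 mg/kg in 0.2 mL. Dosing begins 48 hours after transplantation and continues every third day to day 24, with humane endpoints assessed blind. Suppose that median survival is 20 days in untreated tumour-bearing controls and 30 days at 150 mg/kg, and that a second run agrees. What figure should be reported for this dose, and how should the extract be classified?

The survival ratio was developed for testing agents against transplantable rodent tumours that kill on a predictable schedule. It relies on reliable engraftment, on survival tracking tumour growth, and on the vehicle having little effect. Dalton's lymphoma from a million cells suits the first two requirements, and a reproducible control median of 20 days supports that. Evaporating the extract also removes ethanol as a meaningful contributor.

The vehicle deserves a thought, because ascites cells are free in the cavity, you are injecting distilled water among them, and the controls are untreated. Water can lyse tumour cells, but substantial killing needs a large excess of fluid and sustained exposure. Here, 0.2 mL carrying roughly 4 mg of extract mixes with peritoneal fluid and rapidly equilibrates across a large surface. The first dose or two might damage some cells, while later ones enter a growing volume of ascites. With a doubling time of roughly one to two days, even killing half the cells would buy only a day or two. Gaining ten days would take something like a thirtyfold to thousandfold cumulative reduction, which is implausible from this volume of water. A vehicle group would be a tidy addition, but is unlikely to change the classification, as water alone would have to extend the control median beyond 25 days to bring the ratio below 120%.

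Report a treated-to-control median survival ratio of 150% at 150 mg/kg, calculated as 30 divided by 20, multiplied by 100. This is equivalent to a 50% increase in lifespan, but it is the 150% figure that you compare with the 120% criterion, which here corresponds to 24 days. The extract should be classified as active in this intraperitoneal Dalton's lymphoma screen, with the result confirmed by the second run.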